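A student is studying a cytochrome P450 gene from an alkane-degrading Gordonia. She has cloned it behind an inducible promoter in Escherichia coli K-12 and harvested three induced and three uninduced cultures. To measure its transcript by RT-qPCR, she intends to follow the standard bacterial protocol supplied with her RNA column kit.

When would routine lysis be inadequate? It can fail on Gordonia or Rhodococcus cells, which have mycolic acid envelopes. They call for an hour in detergent-free lysozyme at 40 mg/mL and 37 °C before silica purification.

Does that difficulty apply to her pellets? It does not, because only the gene came from Gordonia. The cells are E. coli, with a thin wall and no waxy coat.

How should she proceed? She should follow the standard protocol as planned, with the usual DNase treatment, integrity check and controls lacking reverse transcriptase.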